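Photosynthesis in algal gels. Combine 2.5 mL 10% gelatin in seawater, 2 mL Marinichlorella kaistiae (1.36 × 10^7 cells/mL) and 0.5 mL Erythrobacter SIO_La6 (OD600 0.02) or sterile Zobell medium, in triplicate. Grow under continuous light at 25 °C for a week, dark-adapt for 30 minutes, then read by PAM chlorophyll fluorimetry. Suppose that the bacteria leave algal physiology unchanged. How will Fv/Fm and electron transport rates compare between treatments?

I'll start with what the bacteria add optically. Some Erythrobacter strains make bacteriochlorophyll a, whose infrared fluorescence could reach a PAM detector with a long-pass filter. To shift the ratios, it would need to be an appreciable share of the signal. Here, about 5 million algae per mL of gel face bacteria starting at OD 0.002. Even after growth, their pigment should be tiny beside the algal chlorophyll, especially as continuous light generally suppresses its synthesis.

Zobell medium brings nutrients and some fluorescent yeast extract, and gelatin adds faint background too. A tenfold dilution of the medium should leave that background far below the algal signal, so any bacterial consumption of it would barely move Fv/Fm.

The gelatin is also protein, and at 5% and 25 °C it makes a soft gel that bacterial proteases could loosen. Settling or extra scattering would change raw brightness, but that largely cancels in fluorescence ratios. Electron transport estimates would shift only if the light reaching the algae changed substantially, which would probably take obvious liquefaction or clouding.

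With algal physiology unchanged, I expect Fv/Fm and relative electron transport rates to match between treatments within replicate scatter, at the same irradiance and probe geometry.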